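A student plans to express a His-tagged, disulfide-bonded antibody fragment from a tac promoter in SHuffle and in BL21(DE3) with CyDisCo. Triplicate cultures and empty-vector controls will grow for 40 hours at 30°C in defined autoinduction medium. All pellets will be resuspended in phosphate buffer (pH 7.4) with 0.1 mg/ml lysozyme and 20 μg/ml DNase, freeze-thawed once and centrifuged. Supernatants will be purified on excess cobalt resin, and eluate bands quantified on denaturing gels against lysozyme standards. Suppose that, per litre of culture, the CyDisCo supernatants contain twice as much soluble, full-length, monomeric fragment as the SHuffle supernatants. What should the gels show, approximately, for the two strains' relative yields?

The gels should show about twice as much fragment per litre of culture from CyDisCo as from SHuffle. Both strains make the same tagged protein, so it will stain equally per microgram, and any difference in dye binding between the fragment and the lysozyme standards cancels in the ratio.

That expectation would fail if the cobalt resin recovered the fragment much less efficiently from one lysate. To erase the difference, recovery from the CyDisCo lysate would have to be half that from SHuffle, which would take something like saturated resin, buried tags or a metal chelator in one sample. Here the resin is in excess, and the fragment is full-length and monomeric in both. The cells are also pelleted out of their medium and lysed in the same chelator-free buffer, at a pH suitable for binding. The two E. coli backgrounds should contribute only small differences in competing proteins.

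Purification losses should therefore be similar, and the measured CyDisCo to SHuffle ratio should be roughly 2:1, within ordinary culture and densitometry scatter.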